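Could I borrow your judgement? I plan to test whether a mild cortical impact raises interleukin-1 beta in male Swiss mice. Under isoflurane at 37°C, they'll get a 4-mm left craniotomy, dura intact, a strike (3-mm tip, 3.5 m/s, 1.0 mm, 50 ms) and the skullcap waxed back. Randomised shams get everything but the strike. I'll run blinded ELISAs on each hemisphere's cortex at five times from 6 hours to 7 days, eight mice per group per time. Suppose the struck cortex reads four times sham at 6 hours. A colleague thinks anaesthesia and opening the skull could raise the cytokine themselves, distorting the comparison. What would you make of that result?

The first thing I'd ask is whether the surgery can raise interleukin-1 beta, and it can. Drilling and lifting bone irritates the cortex underneath even with the dura intact, so your shams may well read above untouched mice at 6 hours. Isoflurane can also shift cytokine levels somewhat.

But to distort your comparison, those effects would have to fall unequally on the two groups. Both get the same anaesthetic, temperature control, craniotomy and wax closure, and the strike adds very little time. Randomisation guards against one group getting the rougher operations, and blinding protects the assay. The surgical contribution is therefore already in the baseline you're comparing against.

Which way would that baseline push the result? Say, purely for illustration, that untouched cortex contains 1 unit, sham cortex 2 and struck cortex 8. You would report fourfold, whereas the comparison with untouched mice would give eightfold. A raised sham level makes the ratio smaller, and it cannot create the gap between 2 and 8. Untouched mice would tell you how much the operation does by itself, but you're asking what the strike adds, and the sham is the right control for that.

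The biology fits as well. A 1-mm deformation at that speed damages cells and small vessels, and microglia respond by making interleukin-1 beta within hours. I'd expect the rise to be strongest on the struck side, smaller or absent on the other, and fading over the following days. With eight mice per group and ordinary ELISA scatter, a fourfold difference should stand out clearly.

I'd take the result at face value: the impact raises interleukin-1 beta in the struck cortex at 6 hours, to about four times the level after surgery alone.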